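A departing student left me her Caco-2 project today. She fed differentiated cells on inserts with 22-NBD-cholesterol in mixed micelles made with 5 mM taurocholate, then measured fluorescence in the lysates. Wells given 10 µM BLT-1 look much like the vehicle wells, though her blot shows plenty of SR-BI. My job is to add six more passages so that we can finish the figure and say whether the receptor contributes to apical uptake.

Her result is what I'd predict even if SR-BI were working hard. With this delivery, NBD fluorescence stays near vehicle under BLT-1, whereas 21-methylpyrenyl-cholesterol loses over 60% of its uptake. Six more passages won't make her probe responsive.

My next inserts should go to both probes side by side, each with inhibitor and vehicle. I'll wash with 2 mM taurocholate buffer, lyse in 0.5% SDS, and read against lysate standards at 330/400 nm for pyrene and 470/530 nm for NBD.

If only pyrene drops, that supports specific inhibition, and its effect and variance will set my passage number. If both drop, I'll repeat without SR-BI. If neither moves, I'll check our BLT-1 and current receptor levels. I need to see this myself, as reports are few and conflicting.

I also mustn't simply relabel her data "passive uptake." NBD entry can fall with 50–100 µM ezetimibe in Caco-2 cells, or with SR-BI loss in mouse macrophages. That label must wait for carrier, ezetimibe and SR-BI or NPC1L1 knockdown tests.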